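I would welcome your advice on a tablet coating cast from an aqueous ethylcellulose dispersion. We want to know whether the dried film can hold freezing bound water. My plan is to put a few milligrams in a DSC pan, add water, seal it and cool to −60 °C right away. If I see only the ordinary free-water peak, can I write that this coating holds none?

What stands out is that your dry film will have had only minutes of contact with water. That is too little for surfactant-stabilized butyl acrylate/methyl methacrylate films with glass transitions near 30 °C, which absorb over days. Freshly wetted, they show less total bound water and no freezing bound water peak, yet after a week's immersion the peak appears near −45 °C. Ethylcellulose may or may not behave the same way, so check before writing that sentence.

Cut two matched pieces and record their dry weights. Keep one in excess water for about a week, then weigh it at loading to find its total water. Wet the other in its pan with a similar amount just before the run. Scan both between −60 and 60 °C at 5 °C/min and compare the cooling curves below the free-water peak.

If a colder peak is absent or smaller in the freshly wetted piece, preparation matters for your coating. Base your statement on the immersed piece, and say how long it was immersed.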